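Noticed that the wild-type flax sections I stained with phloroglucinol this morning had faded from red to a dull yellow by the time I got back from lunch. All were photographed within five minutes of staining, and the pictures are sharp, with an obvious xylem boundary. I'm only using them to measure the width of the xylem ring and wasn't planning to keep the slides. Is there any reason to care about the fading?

No, the fading doesn't matter for your measurements. The colour that phloroglucinol and acid produce in lignified walls is temporary, and it commonly goes yellow or brownish within tens of minutes to a few hours. You photographed the sections while it was strong and the boundary is clear, so go ahead and measure the xylem ring from your pictures and discard the slides.

For future batches, keep staining only as many sections as you can photograph within five to ten minutes.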